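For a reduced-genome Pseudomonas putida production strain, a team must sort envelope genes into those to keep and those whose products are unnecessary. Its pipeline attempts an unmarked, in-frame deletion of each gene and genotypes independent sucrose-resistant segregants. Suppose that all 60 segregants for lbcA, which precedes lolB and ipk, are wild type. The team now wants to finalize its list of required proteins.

**1. Does LbcA belong on the list?**

It cannot be classified yet. With equal arms and no fitness cost, about half the segregants should be mutants. Finding none among n gives a 95% upper bound near 3/n, here 5%. That counts against this particular allele, which may also reduce expression of essential lolB and ipk by removing a promoter or destabilizing their RNA.

**2. Which experiment should decide?**

Replace lbcA with aacC1, transcribed in the operon's direction from its own promoter, with no terminator after it. Leave lolB's start codon and ribosome-binding site untouched. Include gentamicin during counterselection, and confirm that neither vector nor intact lbcA remains. This design is viable in P. aeruginosa, where the in-frame and reversed versions are not recovered. A verified mutant would show that LbcA is dispensable under those conditions.

**3. Can the marker then be recycled?**

No, it should stay, because its promoter may be what supplies the essential products. Both that mechanism and its extension to P. putida are inferences. Check them by measuring downstream transcripts and retrying the unmarked deletion with lolB and ipk expressed elsewhere.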